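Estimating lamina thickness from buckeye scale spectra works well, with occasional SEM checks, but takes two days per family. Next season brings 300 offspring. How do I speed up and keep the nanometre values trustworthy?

I'd automate the fitting, measure fewer scales per animal and keep SEM for a fixed validation subset. Time one family first, so you know whether mounting, measuring or analysis takes most of those two days.

Use your existing data to compare variation within and between individuals. Five scales per offspring with one spot each is a sensible start, provided subsampling reproduces your full means. Keep the wing region, scale type and spot position fixed, and mount several offspring per gridded slide, lower lamina up.

Batch fit with a fixed refractive index model, searching the whole plausible thickness range to avoid false minima. Have the script read IDs from filenames and flag weak signals, large residuals and ambiguous fits for inspection.

Take dark and mirror references every 30 minutes or so, and measure the same reference scale and a known silica-on-silicon film each session. Mix families across days, or drift will look like inheritance. Remeasure 10% blind, and check 15 to 20 individuals by SEM across the thickness range, starting early enough to catch any bias. Spectral fits can run about 20 to 25 nm thicker than sections, which the silica film won't reveal. This may not hold on every setup, so check your existing SEM pairs. If the offset is consistent, fit a correction and test it on individuals left out of that fit.

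If acquisition is still too slow, photograph scales under fixed lighting and calibrate colour against spectral thickness. That suits a narrow thickness range with little pigment, but validate it on a separate family before relying on it.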